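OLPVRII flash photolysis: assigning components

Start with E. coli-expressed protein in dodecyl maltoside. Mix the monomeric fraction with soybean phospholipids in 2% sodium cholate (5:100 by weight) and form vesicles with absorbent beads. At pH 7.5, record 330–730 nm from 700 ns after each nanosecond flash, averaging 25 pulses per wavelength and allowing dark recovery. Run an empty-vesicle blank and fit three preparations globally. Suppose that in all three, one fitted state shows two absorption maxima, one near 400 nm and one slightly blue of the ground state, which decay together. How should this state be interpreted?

The telling detail is that two well-separated bands share one decay. A retinal intermediate normally has one main band, and global fitting resolves kinetic steps, so species that interconvert faster than they decay appear as a single state. The 400 nm band indicates an M-like form with a deprotonated Schiff base. The slightly blue-shifted band indicates a protonated form, L-like if it accompanies M formation, or N-like if it emerges only afterwards.

Could the soybean lipids or monomeric starting material have produced this pairing? Lipids and oligomeric state can shift rates and proportions, but to mislead us they would have to create separate protein populations whose different intermediates happen to decay at the same rate in all three preparations. That is unlikely, and rapid proton exchange explains the shared decay without any coincidence.

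Assign the state as a fast equilibrium between M and its protonated neighbour, ordinarily L, with reversible proton transfer at the Schiff base. The fitted time constant describes the decay of that mixture at pH 7.5.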